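In long-read single-cell ATAC libraries made with one Tn5 adapter, droplet PCR primers add a cell barcode and a random unique molecular identifier (UMI). It is natural to expect each end of a fragment to be primed independently, so that its two UMIs almost never match and matching reads look like artifacts. Instead, most dual-barcode reads carry the same UMI at both ends.

In dscNanoATAC of human GM12878 cells, with MobiCube droplets, 10-base UMIs, 16 droplet PCR cycles, 16 bulk cycles and Nanopore sequencing, about four in five dual-barcode reads have matching UMIs. Roughly two in five retained reads show only one barcode, so discarding the matching reads costs about half of all retained reads.

The likely explanation for matching, which isn't proven, is that a strand's two complementary adapters pair into a transient hairpin, letting its 3′ end copy its own barcode and UMI. Different UMIs may arise when a second primer tags the other end.

Check about 100,000 of your own reads before any clipping filter, comparing within-read UMI matching with UMIs shuffled within each cell. Matching should far exceed that background, and matched reads should have diverse UMIs and inserts that align once. An insert followed by its reverse complement is still an artifact, whose ends do not mark two Tn5 insertions.

The following processing works for these libraries.

1. Extract tags from both ends of each read and match the cell barcodes to the whitelist.
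2. Remove reads with no whitelist match or with conflicting cell barcodes.
3. Keep reads with matching UMIs, reads with different UMIs and reads with a single barcode.
4. Retain primary alignments with mapping quality of at least 30 and with soft and hard clipping each under 150 bases.
5. Deduplicate by cell barcode and mapping coordinates, for example using umi_tools with --per-cell and --ignore-umi.

The two cell barcode copies might also correct each other's sequencing errors, but the benefit isn't established, for barcodes or for UMIs. Validate such correction before relying on it.

CUT&Tag, other cell lines and mouse brain work with the same barcoding chemistry, so similar matching is plausible there. Don't assume the same proportion for them, or for other organisms, platforms, adapter designs, primer concentrations, cycle numbers or fragment lengths.

When a single-adapter droplet library shows the same UMI at both ends of an insert that aligns once, keep the read.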